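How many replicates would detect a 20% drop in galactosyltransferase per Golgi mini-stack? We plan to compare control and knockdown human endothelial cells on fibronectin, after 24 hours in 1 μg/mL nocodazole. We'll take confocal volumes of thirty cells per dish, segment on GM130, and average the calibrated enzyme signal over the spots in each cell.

Before choosing a number, look at your denominator. You are averaging over visible objects to learn about the units inside them. Wherever units stick together, each group gets counted once and credited with everything its members hold. Purified gene delivery particles do this in plain buffer, probably through their surface sugars, so light scattering reports a size several times that of one particle.

Your spots may be groups too. If half contain two stacks, enzyme per spot exceeds enzyme per stack 1.5-fold. Should the knockdown merely reduce that fraction to a fifth, you would see your 20% drop with no change in any stack. Extra dishes would only make you surer of it.

Nocodazole can leave about half the objects as dimers in these cells, though findings vary between labs, so measure this in a pilot of both conditions. Deconvolve, record each object's length, divide by about 0.6 μm, and round to a whole number of at least one. Confirm the unit length and some pairs by electron microscopy. For each cell, divide summed enzyme by summed stacks, and report the dimer fraction. Then base your replicate number on how much that corrected value varies between independent experiments.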